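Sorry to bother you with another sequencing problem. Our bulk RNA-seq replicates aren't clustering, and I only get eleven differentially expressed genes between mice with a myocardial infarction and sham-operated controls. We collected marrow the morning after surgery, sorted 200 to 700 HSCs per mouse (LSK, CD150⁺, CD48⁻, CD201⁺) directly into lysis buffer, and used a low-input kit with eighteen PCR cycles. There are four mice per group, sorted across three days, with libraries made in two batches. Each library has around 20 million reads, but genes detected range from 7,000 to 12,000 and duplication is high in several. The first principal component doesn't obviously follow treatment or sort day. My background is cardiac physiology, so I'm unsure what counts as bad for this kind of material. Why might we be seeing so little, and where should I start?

My best bet is that uneven library complexity is burying the biology. With a few hundred HSCs, which contain little RNA, small losses matter, and eighteen cycles then repeatedly copy whatever survived. Around 11,000 to 12,000 genes is respectable, whereas 7,000 with high duplication suggests a weak library that deeper sequencing won't fix.

Start by plotting the first two principal components against genes detected, duplication, cell number and library batch. That should help separate these possibilities:

- If the first component follows genes detected or cell number, input is the likely problem. Check cDNA traces, exonic mapping and ribosomal content. Exclude clear failures on quality criteria alone, and don't remove duplicates unless your kit has unique molecular identifiers.

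- If it follows library batch, include batch alongside treatment in DESeq2 or edgeR, using raw counts. This works only if both batches contain both groups.

- If it follows neither, look at the animals. Infarct size varies, and sham thoracotomy itself stimulates marrow the next morning, narrowing the contrast. Compare against troponin or echo data, and check Xist and Y-linked genes if sexes were mixed.

- If the libraries and infarcts look sound, you may have sampled early, since HSC proliferation is generally clearer around 48 to 72 hours after infarction.

- Your CD201⁺ gate may also have excluded responding HSCs. They lose CD201 within hours of endotoxin or G-CSF, though the loss can reverse within a day and may not apply after infarction. In your sort files, compare the CD201⁺ percentage of LSK CD150⁺ CD48⁻ cells between groups. If it is lower after infarction, record CD201 without gating on it next time, checking that raised Sca-1 isn't pulling in progenitors.

For the existing data, keep genes with at least ten counts in four samples, then run gene set enrichment on the whole ranked list. Coordinated cell cycle or inflammatory changes can emerge even when few individual genes pass. If fewer than three good libraries remain per group, treat this as a pilot.

For a repeat, use six to eight mice per group with confirmed infarcts, plus a few unoperated controls. Crush legs, pelvis and spine to collect the same number from each, ideally 500 to 1,000 HSCs, pooling mice if necessary. Spin and freeze lysates immediately, balance groups across sort days, and prepare all libraries together after testing cycle number on spare cells.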